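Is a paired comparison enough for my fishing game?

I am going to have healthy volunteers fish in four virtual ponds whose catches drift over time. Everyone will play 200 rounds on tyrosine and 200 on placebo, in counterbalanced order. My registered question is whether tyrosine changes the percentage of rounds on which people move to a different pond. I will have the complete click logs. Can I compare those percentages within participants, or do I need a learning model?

Your data arise from a simple event: on each round after the first, a player either stays at the same pond or moves. The log records that directly, so your percentage is fixed before any model is fitted.

Modelling becomes an issue when you want to infer a preference for less-known options. For healthy adults facing four drifting rewards, tyrosine's estimated effect on that preference is about zero if the repetition term covers just the last choice. It is a borderline reduction with a better-fitting term that lets all earlier choices fade gradually.

Your registered outcome is a switch rate, and no choice of repetition term can alter it. A paired comparison answers your question.

Count the moves in each session, divide by the 199 opportunities to move, and multiply by 100. Subtract each person's placebo percentage from their tyrosine percentage. Run your paired test, and report the mean difference and its confidence interval as tyrosine's effect on switching.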